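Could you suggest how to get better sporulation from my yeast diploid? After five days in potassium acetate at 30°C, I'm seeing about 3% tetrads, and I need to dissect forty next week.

I'd start a fresh culture today and sporulate it at 23 to 25°C, since many lab strains do better below 30°C. Good pregrowth and plenty of air are the other things that help most.

1. Check the diploid on YP glycerol in parallel, because petites cannot sporulate. Your 3% shows that some cells are competent, so start from two or three fresh colonies and keep the best.
2. Grow overnight in YPD, then dilute to an OD600 of about 0.2 in 1% yeast extract, 2% peptone and 1% potassium acetate. Shake at 30°C to an OD600 of about 1 to 1.5, usually overnight.
3. Wash twice in water and resuspend at an OD600 of about 1 in 1% potassium acetate with 0.02% raffinose. Add any nutrients for which the diploid is auxotrophic at about a quarter of the usual level.
4. Shake 5 to 10 mL vigorously in a 125 mL flask at 23 to 25°C. Check from day three. W303 usually takes three to five days, while S288C often needs a week or more and may only reach 10 to 20%.

As a second route, patch cells on fresh GNA presporulation plates for a day, repatch for another day, and transfer to sporulation medium. This often helps BY strains.

Keep your present culture at 4°C, because 3% is enough for forty tetrads if you can tolerate the searching. Digest a small washed pellet in 50 µL of 0.5 mg/mL zymolyase 20T in 1 M sorbitol for about 10 minutes at 30°C, dilute gently and put it on ice. Spread it thinly so that tetrads stand out, and avoid vortexing, which breaks them up.

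I'd dissect ten from that culture now. That tests the digestion and spore viability, and may give you a quarter of your tetrads before the new culture is ready.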